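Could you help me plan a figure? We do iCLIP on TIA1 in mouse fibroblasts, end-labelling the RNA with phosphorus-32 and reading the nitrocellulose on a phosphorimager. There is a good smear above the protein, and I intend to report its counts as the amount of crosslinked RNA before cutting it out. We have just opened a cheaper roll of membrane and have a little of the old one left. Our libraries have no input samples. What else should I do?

First find out how many of those counts appear without UV. Nitrocellulose can hold RNA that was never crosslinked, to an extent that varies by product, and a phosphorimager counts that RNA too. Biotin detection suggests allowing for roughly a tenth of the signal, occasionally a fifth or more. That rests on few products, so measure yours.

1. Immunoprecipitate TIA1 from equal amounts of irradiated and unirradiated fibroblasts, and radiolabel both identically.
2. Divide each sample in two, run the pairs in neighbouring lanes, and transfer one pair to each roll. Expose them on one screen without saturating it.
3. Box the area you would cut in every lane and subtract nearby background. Calculate R = irradiated counts / unirradiated counts. The UV-independent share is about 1/R.
4. Look further if R is under about five, which is only a rule of thumb. If unirradiated counts drop on the other roll, suspect the membrane. If both lanes are faint, check crosslinking and recovery.
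5. Test separately for RNA carried by the membrane itself. Make size-matched input libraries on each roll and search for foreign sequences. Inputs reveal these well because their adapters go on after transfer. The cleaner roll may still retain more sample RNA.
6. Before giving up on either roll, make replicate libraries on both. Compare peak fold-enrichment over input, recovery of significant peaks, and enrichment of repetitive and abundant RNA families. If the rolls agree about as well as replicates on one roll, retention is unlikely to be distorting those measures.

Such background generally has little effect on eCLIP enrichment, but that reassurance may not carry over to an analysis without inputs. Compare your usual iCLIP output between rolls as well. In the figure, show both lanes, name the membrane, and describe the smear as enriched for crosslinked RNA.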